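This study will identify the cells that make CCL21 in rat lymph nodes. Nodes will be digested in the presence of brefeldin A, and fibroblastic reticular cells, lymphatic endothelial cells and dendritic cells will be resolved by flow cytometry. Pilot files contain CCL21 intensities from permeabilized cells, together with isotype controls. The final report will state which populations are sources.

The primary endpoint will be internal CCL21, because permeabilized staining also counts chemokine acquired on the membrane, regardless of brefeldin A or a clean isotype. Paired aliquots will be stained either intact on ice or after permeabilization, under matched antibody and acquisition conditions. For every population and animal, we will subtract the background-corrected surface median from the corresponding total. This estimate is unvalidated, and capture here is uncertain, so we will also report surface divided by total. Source status will require both internal protein and supporting transcript in sorted cells.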